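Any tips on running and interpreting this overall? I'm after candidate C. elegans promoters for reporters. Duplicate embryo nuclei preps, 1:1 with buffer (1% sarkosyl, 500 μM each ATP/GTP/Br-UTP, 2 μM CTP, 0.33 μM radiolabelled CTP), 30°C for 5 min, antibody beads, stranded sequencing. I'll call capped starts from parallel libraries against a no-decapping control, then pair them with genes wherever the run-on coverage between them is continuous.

Your pairing rule relies on coverage marking where polymerases were in the embryo, so I'd consider whether they could run far enough in vitro to join separate transcripts. Sarkosyl releases paused polymerases and blocks new initiation, but after mixing you have only about 1.2 μM CTP. That should limit extension in five minutes to roughly 100 nucleotides, enough to blur a boundary but too little to fill gaps of several hundred bases or more. It shouldn't materially affect a candidate list.

The approach suits worms because trans-splicing removes the original 5′ end from most mRNAs, whereas nascent RNA can retain it. Keep the nuclei cold, time and stop the reactions consistently, and use the radiolabel to follow bead recovery. Favour starts enriched over the no-decapping control in both preps, with continuous same-strand coverage into the gene, and expect downstream operon genes to share the first gene's promoter.

Go ahead as planned. Those paired starts are good promoter candidates, and roughly 1–2 kb upstream, including the start itself, is a sensible first reporter fragment.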